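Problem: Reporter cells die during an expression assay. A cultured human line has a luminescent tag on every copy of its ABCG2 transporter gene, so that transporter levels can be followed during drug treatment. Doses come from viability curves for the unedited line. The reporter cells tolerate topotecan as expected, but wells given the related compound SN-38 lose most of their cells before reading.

Tagging can weaken a protein's protection against one compound while sparing its protection against a near analogue. Normal topotecan tolerance therefore cannot clear the tag.

Remedy: Obtain parallel viability curves for unedited, reporter and ABCG2-null cells with every compound in the assay. Compare the inhibitory concentrations. A reporter that falls short of unedited cells but remains far above null cells throughout can still track expression. Reset its doses from its own curves, and use it as the control for any further edits. If it behaves nearly like the null, move or change the tag.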